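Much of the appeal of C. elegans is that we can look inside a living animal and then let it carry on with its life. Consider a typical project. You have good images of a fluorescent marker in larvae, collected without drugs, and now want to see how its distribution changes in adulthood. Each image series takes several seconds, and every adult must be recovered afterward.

Larvae lie still in 30% w/v Pluronic F127, a solution that gels as it warms. Adults push through it, covering something like 120 µm in five seconds. Stopping them also requires substantial friction against the glass. A 40 µm gap supplies too little and leaves about 24 µm of motion. Close the gap to 30 µm, and you can expect just one or two.

Notice how flat that makes the animal. Compression is one minus the ratio of gap to body width, and you want about 0.5 to 0.6. An adult 60 to 80 µm wide ends up at half its thickness or somewhat less. Don't go on to 15 µm, because it will burst.

In practice, stir 30 µm polystyrene beads into the cold solution, surround the worms with it, and seat the coverslip on the beads within two minutes. Let it set near 25°C, image, and release them with buffer. Ten minutes is well tolerated, although the nose keeps moving throughout.

Experience varies between laboratories, so record a brief time-lapse and compare your recovered animals with unmounted ones.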